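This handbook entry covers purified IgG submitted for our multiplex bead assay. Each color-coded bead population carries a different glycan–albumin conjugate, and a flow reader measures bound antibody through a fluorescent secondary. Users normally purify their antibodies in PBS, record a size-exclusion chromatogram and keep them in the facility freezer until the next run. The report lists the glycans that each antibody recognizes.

1. Neutralize eluates immediately and use preparative size exclusion when possible, because acid exposure can create false binding.
2. Measure concentration and retain an unfrozen sample, so that you have a baseline.
3. **Add protection before the first freeze.** Combine 90 µL of antibody with 10 µL of 10% bovine serum albumin, giving 1%. If labeling is planned, combine 80 µL with 20 µL of 1 M trehalose instead, giving 0.2 M. Correct for dilution. Freezing in PBS alone can make IgG bind particular conjugates that it previously ignored.
4. Snap-freeze single-use portions for −80 °C storage, because damage accumulates with each cycle.
5. **Assess quality on the beads**, since damaged antibody can give a normal chromatogram. Compare a protein-specific control IgG fresh and after repeated unprotected freezing, and flag populations that gain signal. The limited evidence comes from slides, so our vulnerable conjugates must be identified locally.
6. Run that control, stored like the samples, on every plate to reveal handling problems.
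7. Withhold results confined to flagged populations and retest fresh material, because stabilizers are not known to reverse damage. Confirm other hits independently.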